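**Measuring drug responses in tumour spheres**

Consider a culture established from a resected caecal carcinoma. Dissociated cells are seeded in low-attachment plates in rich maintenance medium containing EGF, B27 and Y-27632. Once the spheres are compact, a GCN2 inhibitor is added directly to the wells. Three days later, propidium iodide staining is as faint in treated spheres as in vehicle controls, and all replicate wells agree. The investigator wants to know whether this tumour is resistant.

Compact spheres create their own nutrient gradients, so GCN2 inhibition can kill their cores even in rich medium, apparently provided TP53 is functional. Y-27632 can suppress this death in every replicate alike. Wash it out, then repeat vehicle and drug with and without it for 72 hours, comparing core staining against each matching vehicle. Killing confined to supplement-free wells indicates masking. Evidence is limited and varies between laboratories, so test your own cultures. If they remain negative, confirm blockade of starvation-induced ATF4. Glutamine restriction is only exploratory, because inhibition may then either kill or protect.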